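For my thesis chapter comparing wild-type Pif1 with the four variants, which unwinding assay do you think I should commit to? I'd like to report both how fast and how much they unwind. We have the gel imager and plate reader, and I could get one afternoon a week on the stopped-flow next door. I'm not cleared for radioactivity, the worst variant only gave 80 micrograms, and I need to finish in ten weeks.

I'd commit to a fluorophore/quencher assay on the plate reader. Each well gives both rate and extent, all five proteins run side by side, and you can repeat it any day. Your 80 µg is roughly 0.8 nmol or more, enough for about 800 wells at 20 nM in 50 µL.

1. In weeks one and two, order an HPLC-purified fork with a duplex of about 20 bp and a 5′ loading tail of about 30 nt, with Cy3 and BHQ-2 paired at the blunt end. Get a quencher-free version for gels too. Freeze single-use protein aliquots and check their concentrations on one gel.

2. In weeks three and four, optimise using only wild type. Start with 10 nM fork in 25 mM Tris pH 7.5, 50 mM NaCl, 3 mM MgCl2, 1 mM DTT and 0.1 mg/mL BSA at 25 °C, in black nonbinding plates. Add 2 mM ATP together with 100 nM short capture strand to prevent reannealing. Mixing order can affect rate and extent, so if the plateau is low, check whether Pif1 does better given five minutes with MgATP and started with the DNA. Then use one order for all five proteins and state it.

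3. In weeks five to seven, titrate each protein from about 1 to 100 nM on three separate days. Put wild type, no-ATP and fully unwound controls on every plate, and match the storage buffer carried over. Report initial rate and plateau against concentration.

4. In week eight, confirm the endpoints on native gels, leaving two weeks for repeats and writing.

The main risk is that wild type finishes before your first read. Use an injector if there is one, or start a few wells at a time with less enzyme. These are also multiple-turnover measurements, so call them apparent unwinding rates, and don't interpret the plateau as processivity.

The stopped-flow is better if your argument depends on separating slower motors from ones that fall off sooner. Book two afternoons around week seven for single-turnover runs on wild type and the most interesting variant, using the same fork and a protein trap. If the plate signal proves unreliable, fall back on fluorescent gel time courses, which are slower but show the product directly.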